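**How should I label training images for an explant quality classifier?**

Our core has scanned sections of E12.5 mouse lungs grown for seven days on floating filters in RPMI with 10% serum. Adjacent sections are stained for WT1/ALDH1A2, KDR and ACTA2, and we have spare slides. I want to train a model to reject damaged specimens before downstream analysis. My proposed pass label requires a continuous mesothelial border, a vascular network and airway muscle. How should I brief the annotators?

Change the pass definition before anyone annotates, or your model may learn to reject healthy cultures.

After a week under these conditions, WT1 and ALDH1A2 cannot be trusted to draw the border they draw in an embryo, even in untreated lungs. Accepting either stain won't rescue the rule, because both are affected. Nor should you assume the air-facing side is spared. KDR is unreliable too, although EMCN still shows endothelium, so a failed stain can leave you reporting the loss of cells that are present.

I would build the labels in this order.

1. Take spare slides from several independent day-seven controls and stain for every candidate marker. Add EMCN for vessels. ACTA2 and TAGLN for muscle, and POSTN for fibroblast matrix, should look much as they do in vivo. S100A4 can show fibroblasts, but expect only part of its usual pattern.
2. Put identically processed, uncultured E14.5 lung in that run. If it stains properly and the explants don't, culture is the likely explanation. If both fail, troubleshoot the staining.
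3. Admit a marker to the pass definition only if it consistently labels the expected structure across controls.
4. Tell annotators that missing, broken or misplaced WT1/ALDH1A2 signal is never sufficient grounds for rejection. Unless those markers pass, label mesothelium "not assessable", compute no border coverage and withhold those channels from the model.
5. Have annotators try the rules on coded control images. If these get rejected, rewrite the rule or remove the marker before training.

Users who specifically need mesothelium should work with uncultured lungs, test shorter cultures in a time course from explantation, or validate an independent lineage label.

The evidence here is limited and qualitative. It doesn't establish when the markers fail, or whether the cells disappear or change identity, so repeat the check for other media or culture lengths.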